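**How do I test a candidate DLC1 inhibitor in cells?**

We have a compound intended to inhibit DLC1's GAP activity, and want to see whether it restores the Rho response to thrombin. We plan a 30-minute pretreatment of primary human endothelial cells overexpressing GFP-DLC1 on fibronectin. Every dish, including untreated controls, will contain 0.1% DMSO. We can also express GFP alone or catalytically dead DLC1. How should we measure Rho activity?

**Best answer**

People will warn you about the solvent, but you've matched it across dishes.

Think instead about your target governing only a portion of the thing you'll measure. Add that portion to others that carry on regardless, and even a complete reversal barely shifts the sum. In reward-search tasks, for example, hiding a demonstration makes a few people copy it wholesale, failures included. Nobody knows why, but once they're averaged with everyone else it passes for slight forgetfulness all round.

Your few copiers are the Rho molecules at the basal membrane. A lysate assay could show brisk activation with or without compound, and you'd abandon an inhibitor that works.

DLC1 can shut off thrombin-induced Rho activation at that membrane in primary endothelial cells without lowering total RhoA-GTP, so look there directly. Express dT-2xrGBD, a sensor recruited to endogenous active Rho, at the lowest level that gives a clear control response. Use total internal reflection fluorescence (TIRF), because the sensor moves rather than brightens. Collect an image every 10 seconds for 3 minutes before thrombin and 12 after, then compare baseline-normalised intensities at 2 minutes across at least three experiments. Treat both control constructs too. An effective compound should bring the flat DLC1 trace up towards theirs.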